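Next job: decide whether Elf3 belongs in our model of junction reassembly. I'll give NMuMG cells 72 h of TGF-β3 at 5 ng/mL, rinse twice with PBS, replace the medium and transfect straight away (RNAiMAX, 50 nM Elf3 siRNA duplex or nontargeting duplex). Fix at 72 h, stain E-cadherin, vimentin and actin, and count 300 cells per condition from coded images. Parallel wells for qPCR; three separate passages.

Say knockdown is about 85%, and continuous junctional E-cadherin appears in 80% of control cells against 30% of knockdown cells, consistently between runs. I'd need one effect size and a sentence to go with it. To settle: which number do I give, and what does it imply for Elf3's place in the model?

Let's put 80% and 30% on the board and ask what else could open that gap. Leftover TGF-β3 and transfection stress are shared by both arms, and 80% recovery shows that the controls revert well.

The first real alternative is off-target silencing. We have one duplex at 50 nM, so some seed-mediated repression is likely, and neither the nontargeting control nor repeated passages excludes it. To overturn our reading, though, those incidental targets would have to account for most of a 50-point loss. That can happen, but such repression is usually modest per gene, whereas we have 85% knockdown of an epithelial transcription factor and the very phenotype its loss would predict. Elf3 is the likelier cause, although the attribution rests on one sequence.

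Then we ask where Elf3 acts. Our cells must leave the mesenchymal state before rebuilding junctions, so a delay anywhere along that route lowers the score. The stains we already have will help. Persistent vimentin and stress fibres would suggest a broader reversion defect, while cortical actin with mislocalized E-cadherin would suggest a later assembly defect. Either way, Elf3 would contribute, so this affects only where we draw the arrow.

We should give the absolute difference, 50 percentage points, with its interval calculated from the three paired passages. Our sentence is: "An Elf3 siRNA giving about 85% knockdown reduced cells with continuous junctional E-cadherin from 80% to 30% at 72 hours after TGF-β3 withdrawal, a 50-percentage-point decrease, supporting a role for Elf3 in efficient junction recovery." Elf3 goes into the model as a positive upstream contributor, with no claim of direct action or absolute requirement. A second independent duplex or an siRNA-resistant rescue would make that placement firm.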